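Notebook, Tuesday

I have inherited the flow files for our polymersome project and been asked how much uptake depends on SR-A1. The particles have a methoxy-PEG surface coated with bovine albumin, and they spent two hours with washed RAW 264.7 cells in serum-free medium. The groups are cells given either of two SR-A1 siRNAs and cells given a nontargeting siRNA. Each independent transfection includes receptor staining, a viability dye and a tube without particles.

The receptor was suppressed by siRNA, and that settles which comparison I need. Had these cells been treated with saturating fucoidan, I would want bare particles with and without it, because it can raise their uptake under these conditions and disguise a blockade of coated ones. None of these groups involves that reagent. The nontargeting siRNA accounts for transfection, so I can use it as my baseline in the normal way.

I will gate on live single cells and check that surface SR-A1 actually fell. Next, I will subtract each group's particle-free median and divide the knockdown value by the nontargeting value from the same transfection. One minus that ratio gives the fractional loss of uptake. For statistics, I will compare log signals with transfection as a blocking factor.

If both siRNAs reduce uptake without harming the cells, I will conclude that SR-A1 contributes. I will report knockdown efficiency alongside the result, since leftover receptor could make the dependence look smaller than it is.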